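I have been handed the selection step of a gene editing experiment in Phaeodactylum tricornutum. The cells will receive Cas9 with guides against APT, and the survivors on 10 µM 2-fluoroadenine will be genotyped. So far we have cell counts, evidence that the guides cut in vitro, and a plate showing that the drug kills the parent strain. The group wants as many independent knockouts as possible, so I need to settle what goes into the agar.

Resistant colonies arise when cells lose both APT alleles and stop converting the drug into a toxic product. How many edited cells become colonies also depends on the medium, so I will add 5 µg/ml adenine alongside the 10 µM drug. My instinct was to omit it, since knockouts cannot salvage it through APT and it harms wild-type cells. Yet it substantially improves recovery while selection holds. Direct evidence is limited, so I will split a pilot between plates with and without adenine, include guide-free controls, and compare confirmed knockouts per cell plated.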